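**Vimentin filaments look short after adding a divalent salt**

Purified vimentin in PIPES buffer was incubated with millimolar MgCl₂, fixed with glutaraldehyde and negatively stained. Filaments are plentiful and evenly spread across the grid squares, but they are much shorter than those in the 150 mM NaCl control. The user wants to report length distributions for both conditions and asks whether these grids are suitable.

Use the existing grids and measure the filaments by electron microscopy. Grids become misleading when vimentin is assembled with zinc, which can produce very large bundles while leaving only scarce, irregular material to be stained. That case calls for assembly on a glass slide and unwashed imaging by light microscopy. Here the cation is magnesium, which gives short filaments that are readily seen on grids, and the plentiful, even coverage fits that expectation. A light microscope would not resolve them.

Choose fields by a fixed sampling pattern across several grid squares, and calibrate the pixel size. Trace the contour of each filament whose two ends can be identified, applying the same rules to both conditions. Record how many filaments cross the image edge or cannot be untangled, since excluding them biases the result towards short lengths. Use montages for the NaCl control if necessary. Repeat with independent assembly reactions at matched protein concentration, temperature and incubation time, then report each distribution with its median and spread.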